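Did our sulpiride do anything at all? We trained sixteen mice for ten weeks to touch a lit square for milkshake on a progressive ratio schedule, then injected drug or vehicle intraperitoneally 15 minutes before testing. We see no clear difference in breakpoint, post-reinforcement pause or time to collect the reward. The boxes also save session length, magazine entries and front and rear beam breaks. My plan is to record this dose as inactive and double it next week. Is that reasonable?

Hold off on doubling it. All three measures you checked come from a heavily practised routine, which can survive dopamine blockade that already reduces spontaneous movement. Sulpiride enters the brain poorly, so exposure after a short wait may be marginal. Activity could be down by a quarter or so with those measures intact.

Calculate breaks per minute for each beam, as raw totals depend on how long a mouse kept working. Do the same for magazine entries, and compare each mouse with its vehicle sessions from this experiment.

If the rates fell, call the drug active and pilot a longer delay, such as 40 minutes, before increasing the dose. Should breakpoint then drop, look at where activity changed. A decline only near the screen points towards task engagement, whereas a decline everywhere means you cannot blame motivation alone.

This pattern rests on little evidence and does not appear with every regimen, so let your own rates decide. Lower activity also would not prove that the drug acted in the brain.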